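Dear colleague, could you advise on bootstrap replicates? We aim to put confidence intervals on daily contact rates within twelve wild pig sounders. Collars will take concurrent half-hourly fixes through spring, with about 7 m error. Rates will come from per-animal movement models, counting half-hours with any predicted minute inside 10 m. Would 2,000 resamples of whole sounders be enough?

Every resample would inherit distances taken between separately smoothed tracks. Smoothing can displace neighbours in different directions, and with a cutoff close to the positional error, small displacements decide what gets counted. Resampling repeats any resulting bias without exposing it.

All your pairs are group-mates, whose rates can decrease under interpolation, probably because of those displacements. You could obtain a stable interval around a rate that is too low.

Before booking computer time, match each pair's interpolated daily rate to its raw rate, both in half-hour units. Even your any-minute rule can discard more observed contacts than it adds new ones. Count the pairs that rise, fall, appear and disappear, review the predicted distances at raw contacts, and try 5 and 15 m as well. Two thousand resamples is then a reasonable start. If contacts are being erased, run the same resamples on the raw rates and present both intervals.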